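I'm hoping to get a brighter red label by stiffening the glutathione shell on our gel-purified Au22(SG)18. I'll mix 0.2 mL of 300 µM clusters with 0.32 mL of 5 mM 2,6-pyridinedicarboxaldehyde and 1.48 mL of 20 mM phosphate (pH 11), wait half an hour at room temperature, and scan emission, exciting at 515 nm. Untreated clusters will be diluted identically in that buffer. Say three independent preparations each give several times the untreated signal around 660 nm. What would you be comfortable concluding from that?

Your mixture works out to 30 µM clusters and 0.8 mM dialdehyde, or about 27 linkers for each cluster's 18 glutathione amines. At pH 11 those amines are mostly unprotonated, so imine formation is favoured. Bridging neighbouring ligands should restrict the motions that drain the excited state, and your identically diluted control accounts for the alkaline buffer itself.

I did wonder whether the dialdehyde or its Schiff bases could supply the extra light. To do so, they would have to absorb at 515 nm and emit near 660 nm strongly enough to outshine an already luminescent cluster several times over. Pyridine aldehydes and their simple imines absorb mainly in the ultraviolet, and any emission is generally blue or green. Half an hour at room temperature is very unlikely to produce a strong red emitter from them. A blank of dialdehyde plus glutathione would document that, and I'd expect it to be essentially dark.

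The other question is whether treatment simply increases absorption, perhaps by altering the gold core. That would require a severalfold rise at 515 nm, which is implausible for mild chemistry at amines well away from the gold. Absorption spectra of both samples would confirm that the core features persist and let you correct for any small difference.

I'd be comfortable concluding that the treatment makes your clusters' own red emission several times brighter under these conditions, most likely through a higher quantum yield as imine cross-links stiffen the shell. The brightening would be directly shown, while the stiffening would be a reasonable inference that a longer emission lifetime would strengthen. Because imines are reversible, check that the gain survives dilution into your labelling buffer before using it there.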